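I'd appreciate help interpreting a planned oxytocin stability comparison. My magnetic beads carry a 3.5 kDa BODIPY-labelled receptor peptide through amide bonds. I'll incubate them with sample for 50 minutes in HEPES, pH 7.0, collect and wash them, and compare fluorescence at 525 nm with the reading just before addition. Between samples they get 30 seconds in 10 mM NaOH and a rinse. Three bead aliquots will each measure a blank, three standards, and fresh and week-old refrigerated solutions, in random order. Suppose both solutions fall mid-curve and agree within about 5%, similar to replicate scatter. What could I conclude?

I'll follow the oxytocin from the vial onwards. During a cold week it could stay intact, stick to the container, deamidate or form disulfide-linked products. Adsorption, or conversion to anything that no longer binds, would lower the reading. Fifty minutes at pH 7 should cause little further change, and both solutions receive the same treatment.

Next it binds the beads, and some remains in the supernatant or leaves in the wash, perhaps with a few beads. The standards pass through those same steps, so consistent losses are built into the calibration. Because both samples fall mid-curve, saturation isn't forcing them to agree.

Then I reach the stripping step, where I wonder whether alkali could damage the BODIPY, release the peptide or leave some oxytocin behind. Each aliquot sees only about five strips, totalling two and a half minutes near pH 12. Amide hydrolysis is negligible on that scale. The dye is more vulnerable, but the reading before each addition accounts for modest fluorescence loss and would expose a large decline or carryover. To conceal real degradation, a change in responsiveness would have to favour the stored sample by just the right amount across three randomly ordered runs, which is unlikely.

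Finally, I ask what the signal represents. It reports binding, and a slightly altered oxytocin might still bind a receptor fragment. To mislead me, though, a substantial fraction would have to convert within one refrigerated week and also give nearly the same response. Oxytocin ordinarily degrades slowly in the cold, so real stability is the simpler explanation.

I would conclude that a week of refrigeration caused no detectable loss of oxytocin, as measured by this binding assay, in this solution and container. If the 5% refers to calculated concentration, a loss of a few percent could be missed, but one much above roughly 10% is unlikely. Only a further claim about chemical purity would need LC–MS.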